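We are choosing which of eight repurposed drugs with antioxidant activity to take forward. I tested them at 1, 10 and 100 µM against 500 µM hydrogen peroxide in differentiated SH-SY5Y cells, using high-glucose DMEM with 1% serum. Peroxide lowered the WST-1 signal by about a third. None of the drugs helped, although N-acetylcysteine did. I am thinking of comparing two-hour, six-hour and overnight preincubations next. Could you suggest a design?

Compare media before you compare timings. Protection missing in your DMEM can emerge in Neurobasal with simultaneous addition. Since N-acetylcysteine is effective in both, it leaves that question open.

After differentiation, and one day before the challenge, switch half your plates to phenol red-free Neurobasal-A with antibiotics and 0.4% antioxidant-free B27, omitting serum. Retitrate peroxide, because your present dose could do roughly twice the damage, and include an equally injured pair of conditions. Establish each drug's tolerated range in both media, then cover it in small steps. Tenfold jumps can miss a protective window entirely.

Give drug and peroxide together for 24 hours, and measure LDH as well as WST-1, with cell-free controls. Express rescue as a percentage of the gap between peroxide alone and vehicle in the same medium, give confidence intervals, and test the drug-by-medium interaction.

Include 5 µM carnosic acid. It is the only compound behind this advice, which comes from a single laboratory. Should it fail in Neurobasal, examine its stock and your injury level before discarding any drugs.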